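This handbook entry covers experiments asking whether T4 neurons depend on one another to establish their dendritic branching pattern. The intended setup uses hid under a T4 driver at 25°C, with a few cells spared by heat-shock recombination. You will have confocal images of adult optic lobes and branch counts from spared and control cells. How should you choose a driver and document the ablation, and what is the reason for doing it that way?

An adult image alone can badly overstate how much was removed while branches formed. Roughly a quarter to half of the dendritic signal remains two days after driver onset. The lag is established, but its size rests on little data and its cause is unknown. Slow death and clearance, or weak or gradual driver expression, are possibilities.

1. Coexpress membrane GFP and hid. Image ablated and same-stage control brains during growth, 36–72 hours after puparium formation, and in adults, because drivers with similar endpoints can differ greatly earlier.
2. Divide mean GFP by mean neuropil counterstain at matched region and depth, then compare with controls to estimate what remains, debris included.
3. Confirm loss with a LexA reporter, because GFP misses cells the driver has not reached.
4. If much remains, measure an earlier driver, which removes more but gives fewer isolated survivors. Heat-shock between first cell emergence and driver onset.
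5. Check layers and input targeting, since killing T4 with T5 damages the lobula plate.
6. Adopt the driver leaving least with intact tissue and enough survivors. Interpret unchanged branching only for periods of near absence.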